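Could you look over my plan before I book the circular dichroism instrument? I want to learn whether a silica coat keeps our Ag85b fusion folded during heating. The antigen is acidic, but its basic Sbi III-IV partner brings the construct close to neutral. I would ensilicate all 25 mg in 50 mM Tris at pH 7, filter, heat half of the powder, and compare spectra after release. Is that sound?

Change the buffer first, or you may have nothing to measure. In Tris, almost the whole batch of this fusion can pass through the filter, despite its basic partner. Use 50 mM glycine at pH 7.4, which captures nearly all of it. The released fusion retains native-like secondary structure and is active in vitro. Adding magnesium to Tris is no substitute, because it increases the precipitate while leaving most protein behind.

Confirm capture in duplicate 1 mL reactions at 1 mg/mL, alongside protein-free blanks. Add prehydrolysed tetraethyl orthosilicate at 1:50 and note the pH. An hour later, spin at 14,500 × g, wash with 200 µL of water, and assay both liquids against standards in matching buffer. They should contain very little protein.

Reproduce that pH in the large batch, since glycine may work simply by letting the pH fall. Check that a 0.7 µm filter holds the particles, monitor the filtrate for protein, and dry for 24–48 hours. Book the instrument once an unheated portion gives back enough intact fusion for your spectra.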